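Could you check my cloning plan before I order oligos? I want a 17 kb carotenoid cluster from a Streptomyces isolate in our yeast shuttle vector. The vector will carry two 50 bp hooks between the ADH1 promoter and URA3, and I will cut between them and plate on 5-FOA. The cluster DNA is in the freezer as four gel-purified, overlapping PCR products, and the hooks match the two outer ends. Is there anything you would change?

Your insert consists of purified PCR products, so yeast will receive plenty of matching ends, and 50 bp overlaps routinely suffice for such assemblies. Short hooks can fail when they must retrieve a rare fragment from a whole genomic digest. That job would justify arms of about 1 kb on either side of the entire promoter-URA3 cassette, with the cut between promoter and gene. You have no rare fragment to find, so order the oligos as planned. Transform with roughly equimolar fragments, select on your 5-FOA dropout plates, and check every junction.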